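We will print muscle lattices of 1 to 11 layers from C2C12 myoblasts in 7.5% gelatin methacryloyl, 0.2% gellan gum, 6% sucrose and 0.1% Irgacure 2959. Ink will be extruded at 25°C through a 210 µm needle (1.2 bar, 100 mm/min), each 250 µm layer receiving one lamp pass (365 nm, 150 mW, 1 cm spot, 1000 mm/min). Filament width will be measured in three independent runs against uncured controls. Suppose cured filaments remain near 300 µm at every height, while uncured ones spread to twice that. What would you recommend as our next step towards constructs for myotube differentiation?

Keep these printing and curing settings, and take the lattices into a culture and differentiation trial. Filaments that stay near 300 µm at every height, while uncured ones reach about 600 µm, show that one pass per layer stops spreading and supports the stack.

The natural question is whether repeated ultraviolet passes will harm cells at the bottom of the taller constructs. Spreading 150 mW over a 1 cm spot gives roughly 190 mW/cm², and at 1000 mm/min the spot crosses a given point in about 0.6 seconds. That is roughly 0.1 J/cm² per pass, or about 1.3 J/cm² for the bottom of an 11-layer lattice, even with no shielding from above. At 365 nm with 0.1% Irgacure 2959, this is a modest dose for cell encapsulation, so there is no reason to reduce the exposure or change the initiator. Although the tallest lattices will stand about 2.75 mm high, open pores will leave most cells within roughly 150 µm of medium.

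Print a low, a middle and a full height, such as 1, 5 and 11 layers, in three independent runs. Transfer them to growth medium at 37°C, with an early medium change to remove sucrose and residual initiator. Record filament width and live/dead staining on day one, then allow several days for the myoblasts to spread and make contact, since fusion depends on it. Switch to DMEM with 2% horse serum for about 7 to 14 days, feeding every one to two days.

Stain for myosin heavy chain and nuclei, and compare fusion index, myotube length and alignment along the filaments across the three heights. A monolayer from the same cell passage will serve as the positive control. Carry forward the tallest lattice that gives aligned, multinucleated myotubes throughout its depth.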